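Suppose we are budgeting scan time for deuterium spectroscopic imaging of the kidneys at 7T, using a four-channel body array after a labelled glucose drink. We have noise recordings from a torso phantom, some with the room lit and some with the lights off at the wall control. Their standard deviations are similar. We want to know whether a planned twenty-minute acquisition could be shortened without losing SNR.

Add a reference recording with the lighting breaker off, after facilities have identified it, possibly in the technical room, and confirmed that switching it is permitted and spares the safety systems.

The reason follows from how independent noise variances add. Let T be the variance without lighting power, D the contribution from drivers that stay energised in darkness, and L the extra from lit lamps. Then:

Lit variance = T + D + L.

Wall-off variance = T + D.

Breaker-off variance = T.

Subtracting the second from the first cancels D, however large it is. Only the third exposes it.

The ratio of wall-off to breaker-off standard deviations is therefore R = √(1 + D/T). Since SNR grows with the square root of time, twenty minutes with the wall control off is worth 20/R² minutes with the circuit isolated.

No typical value of D is established, so measure all three states repeatedly in each channel, without transmitting, with the door shut and loading, gain and bandwidth fixed. If R repeatably exceeds one, keep the breaker off for scans and calibrations. If isolation changes nothing, the wall control suffices.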